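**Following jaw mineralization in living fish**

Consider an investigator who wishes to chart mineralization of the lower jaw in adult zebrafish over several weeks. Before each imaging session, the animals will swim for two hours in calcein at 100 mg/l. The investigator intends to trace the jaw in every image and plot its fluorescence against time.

Such a trace includes skin, where calcein stains the keratinized caps of breeding tubercles. Their staining can vanish within a day and return with another bath 7–14 days later, mimicking changes in bone despite baseline subtraction.

Examine a few stained animals ventrally and laterally for glowing superficial discs or rows, restaining after two weeks if none appear. When present, measure with and without them. If the difference matters, first try masking the epidermis in confocal stacks before projection. With widefield images, try measuring one region that stays clear of tubercles and their glow throughout.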